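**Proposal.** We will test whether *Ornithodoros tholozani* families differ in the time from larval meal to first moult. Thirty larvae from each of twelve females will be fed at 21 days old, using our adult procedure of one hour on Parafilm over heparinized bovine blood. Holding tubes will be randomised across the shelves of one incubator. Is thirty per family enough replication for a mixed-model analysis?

**Review.** Incubator gradients would ordinarily be the first objection, but randomised positions keep them from being confounded with family.

My concern is that animals enter this dataset only by succeeding at a task designed for far larger ones. Where an obstacle stands between small individuals and their food, few may get through, and those few need not be typical. The number enrolled then says little about the number measured.

Here the obstacle is the film, and only larvae that feed can supply a moulting time. Thirty per family could shrink to a few, or none. The model would have little power, and you might report that families are alike when you had barely sampled them.

Larvae of this tick do not readily feed through artificial membranes, probably on account of their size. They can be fed by overnight immersion, which most survive, and I would make that change before settling replication. Your chosen age lies within the usable 14–32 days after hatching. Split each family among six conical tubes, with five larvae in 100 µL of heparinized bovine blood, and hold them overnight at 35°C for the same recorded number of hours. Wash three times with phosphate-buffered saline, dry on tissue, and house each engorged larva alone, noting its feeding tube for the model. Run a few tubes first, and use their yield of nymphs and spread of moulting times to decide whether thirty is enough.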